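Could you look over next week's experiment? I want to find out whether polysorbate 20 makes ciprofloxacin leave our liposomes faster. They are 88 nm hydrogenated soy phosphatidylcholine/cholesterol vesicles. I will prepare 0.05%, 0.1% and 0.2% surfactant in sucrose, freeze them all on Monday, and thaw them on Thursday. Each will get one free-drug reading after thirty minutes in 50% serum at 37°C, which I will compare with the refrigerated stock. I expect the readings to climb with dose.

They probably will climb, but mainly because more drug is already free when the assay starts. Polysorbate 20 added before freezing produces a burst that generally grows with dose. Meanwhile, freeze-thaw roughly halves early release of the drug that stays inside. Your single reading would blend these opposing effects.

1. Add a frozen sample without surfactant. Comparing it with unfrozen liposomes isolates the effect of freezing.
2. Prepare everything at 12.5 mg/mL drug, 90 mg/mL sucrose and pH 6.0, about 4:1 sucrose to lipid by weight. Stay with polysorbate 20, as bench experience is that polysorbate 80 leaves agglomerated lipid despite sucrose.
3. Let the mixtures equilibrate for thirty minutes, then freeze 1 mL portions in liquid nitrogen.
4. On Thursday, thaw at room temperature, vortex, and promptly measure the percentage free in serum at time zero (R0) as well as thirty minutes (R30).
5. Plot R0 and 100 × (R30 − R0)/(100 − R0) separately against dose.

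Conclude that the surfactant speeds release only if the second quantity rises above that of the frozen, surfactant-free sample.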